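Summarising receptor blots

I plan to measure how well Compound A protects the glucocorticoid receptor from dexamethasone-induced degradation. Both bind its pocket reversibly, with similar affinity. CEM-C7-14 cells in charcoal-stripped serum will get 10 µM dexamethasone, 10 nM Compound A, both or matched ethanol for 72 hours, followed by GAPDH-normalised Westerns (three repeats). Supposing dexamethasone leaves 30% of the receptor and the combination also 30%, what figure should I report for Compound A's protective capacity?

Let's first work out who occupies the pocket. We have 10 µM dexamethasone against 10 nM Compound A, a thousandfold excess. With similar affinities and reversible binding, Compound A holds roughly 0.1% of the receptor. Even if it fully protected every receptor it bound, our blot would look unchanged. Ethanol is matched and stripped serum removes most competing steroid, so neither alters that arithmetic.

The medium does more than carry the drug, though. Compound A decomposes in warm aqueous solution, so over 72 hours its share shrinks further. Dexamethasone also kills CEM-C7-14 cells over that period, so the 30% may reflect dying cells and selected survivors as well as receptor turnover, which GAPDH cannot correct.

We therefore have no figure to report for protective capacity. The arithmetic gives 0%, but we would expect that whether or not Compound A can protect. We can say only that 10 nM made no detectable difference against 10 µM dexamethasone. To test protection, we should lower dexamethasone to roughly 10–100 nM, confirm that it still depletes receptor, and titrate fresh Compound A from equimolar to a hundredfold excess where tolerated, harvesting within about 24 hours and checking viability.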